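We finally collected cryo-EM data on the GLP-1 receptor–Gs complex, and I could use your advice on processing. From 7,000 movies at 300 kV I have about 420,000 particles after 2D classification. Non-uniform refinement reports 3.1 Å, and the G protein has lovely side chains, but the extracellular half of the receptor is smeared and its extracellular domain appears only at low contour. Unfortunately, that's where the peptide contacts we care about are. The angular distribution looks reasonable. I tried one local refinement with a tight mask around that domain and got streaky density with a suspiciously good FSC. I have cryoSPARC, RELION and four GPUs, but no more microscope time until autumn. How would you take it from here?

The likeliest problem is that Gs dominates the alignment while the extracellular end moves. That domain is too small to align alone, so your tight mask probably caused overfitting.

1. Clean the stack by heterogeneous refinement with junk classes, then do Bayesian polishing and CTF refinement.
2. Locally refine the whole receptor plus peptide. Build the mask from a low-contour map, with about 6 Å dilation and a 12 to 15 Å soft edge. Use Gaussian priors of roughly 5 degrees and 3 Å, and compare with and without Gs subtraction.
3. Take those poses into RELION classification without alignment, masking generously around the extracellular domain, peptide and helix tops. Try four to six classes, with T values of 8, 20 and 40 in parallel. I'd expect the biggest gain here.
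4. Refine each good class with the whole-receptor mask. Keeping only 50,000 to 100,000 particles is fine.
5. If classes don't separate, run 3D variability filtered to about 6 Å, then select similar particles or try 3DFlex.

Judge progress by peptide continuity and the noise-substitution-corrected FSC, and sharpen gently, because the global B factor will fragment weak density. The domain may stop at 4 to 5 Å, which supports docking a known structure, though specific side-chain contacts would then need mutagenesis.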